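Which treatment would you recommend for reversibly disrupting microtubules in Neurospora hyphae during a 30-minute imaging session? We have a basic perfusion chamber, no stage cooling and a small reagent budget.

I would use benomyl, starting at 10 µg/mL (about 34 µM). It is cheap, well established in Neurospora and works at room temperature, and microtubules can regrow after washout. Check that your strain does not carry a benomyl resistance allele of beta-tubulin (Bml).

1. Make a 10 mg/mL stock in dry DMSO and freeze single-use aliquots. Dilute 1:1,000 into Vogel's medium just before use, mixing vigorously. Wear gloves and avoid the dust, as benomyl is a reproductive hazard.
2. Mount young hyphae with as little agar as possible, since agar delays both drug entry and washout. Before starting the clock, let them resume growth for 15 to 30 minutes in medium with 0.1% DMSO.
3. Record 3 minutes of baseline, then gently perfuse at least five chamber volumes of drug medium.
4. Treat for about 10 minutes. Expect long microtubules to disappear and tip growth to become slow and distorted, although nuclei may still drift with bulk flow.
5. Wash with at least ten chamber volumes of the baseline medium and keep it flowing slowly for the remaining time. Microtubules should return before normal growth does, which may take longer than your session.

Run a pilot at 2.5, 5 and 10 µg/mL, ideally with GFP-tubulin, and choose the lowest dose that clears the microtubules, since it will reverse fastest. Include a DMSO-only run with the same solution changes. Keep all solutions at the same temperature and sugar concentration, because Neurospora tips readily stall or burst with osmotic shifts.

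Carbendazim, the active breakdown product of benomyl, is a good substitute at a similar starting dose and is preferable if solutions must stand for hours. Nocodazole costs more and is less dependable in filamentous fungi, and colchicine is largely ineffective.

If recovery is poor, shorten the pulse and use a separate line for the wash, since drug can linger in silicone tubing.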